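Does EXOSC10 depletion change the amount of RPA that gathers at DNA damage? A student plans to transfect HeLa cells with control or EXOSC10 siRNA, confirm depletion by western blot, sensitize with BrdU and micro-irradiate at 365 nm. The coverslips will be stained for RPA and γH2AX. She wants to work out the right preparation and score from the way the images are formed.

The standard routine is to sensitize, irradiate and stain, and it falls short when the stained protein is endogenous EXOSC10 in HeLa cells. Whether that matters here follows from the source of the signal.

1. Each channel records the distribution of the protein its antibody recognizes.
2. A stripe can be scored when the track stands out from the rest of that channel.
3. In an EXOSC10 channel, nucleoli dominate and stripes are hard to discern. That is the reason for giving 40 nM actinomycin D for 1 h beforehand, which shifts EXOSC10 into the nucleoplasm and improves its stripes.
4. This student's channels record RPA and γH2AX. EXOSC10 is only the knockdown target, so its nucleolar pool contributes no fluorescence, and RPA stripes can be scored without the drug.
5. Pretreatment would therefore solve no imaging problem, while possibly altering repair.

Since γH2AX marks the damaged tracks, the score is the number containing RPA divided by the total. She should sensitize, irradiate and stain as usual, and compare that fraction between the two siRNAs.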